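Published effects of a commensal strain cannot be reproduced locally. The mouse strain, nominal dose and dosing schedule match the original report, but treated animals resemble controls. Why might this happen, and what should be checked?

My first suspect would be the resident microbiota. The same mouse strain from another vendor or room carries a different community, which may exclude your organism, lack a partner it needs, or already supply its function. Segmented filamentous bacteria, for example, vary between sources and shift baseline Th17 responses considerably.

Next comes the inoculum, since the same optical density can hide very different live doses. Plate it before and after a dosing session, and match the authors' medium, growth phase and washing steps. Keep anaerobes in reduced buffer in sealed vials. Confirm that you have their exact strain, ideally by genome sequencing, because 16S cannot reliably distinguish strains, and return to an early stock.

Diet and the assay follow. Chows differ in the fiber and other substrates bacteria use, so match the formulation, along with water treatment, sex, age and sampling time. Compare your control values with the published ones, as disease that is too mild or too severe can hide a benefit.

The quickest way to separate these is a pilot with inoculum counts, a positive control for the readout, and strain-specific fecal qPCR before dosing, during it, and three and seven days afterward. Low inoculum counts point to preparation. A good inoculum that clears sooner than reported suggests colonization resistance, so try a short antibiotic pretreatment or the authors' mouse source. Good colonization with a working positive control points to diet, community or the isolate itself. Measuring the proposed active metabolite, if known, shows whether the organism is doing its job.

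Ask the authors for their stock and working protocol, which often contains details the paper omitted. Then repeat with several separately housed cages per group, blinded and powered for a smaller effect than published. If that fails, test in gnotobiotic mice, ideally including some carrying the authors' background community, since a strain that needs partners can fail alone. Bear in mind that the original result may be specific to their facility or reflect cage effects.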